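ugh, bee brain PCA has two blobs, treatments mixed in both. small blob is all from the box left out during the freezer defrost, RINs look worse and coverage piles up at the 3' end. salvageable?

Probably, yes. Lower RINs and 3' pileup both point to RNA degradation in the thawed box, and having treatments in both blobs means you should be able to separate that from the biology.

I'd drop that box and use the big blob as the main analysis, provided it leaves enough replication, ideally five or six independent samples per treatment with colonies still reasonably balanced. Exclude by box, since that's a documented handling failure, then redo the PCA to check nothing else is lurking.

If you can't spare them, keep them and fit ~ box + treatment in DESeq2 or edgeR, adding colony if relevant. If the damage varies a lot within the box, try median TIN from RSeQC in place of the box term. It's a better guide than RIN in bees, whose 28S rRNA splits on heating. Use removeBatchEffect only for plots, and test on the original counts. If the split persists after adjustment, recount every sample using just the last 500 or so bases of each transcript, which reduces length bias but costs reads and needs decent 3' annotation.

The quickest check is to plot treatment log fold changes with and without the damaged samples. Your main hits should keep their direction and rough size. Distrust any that appear only with that box included, especially long transcripts.

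If the good samples are too few and the analyses disagree, sequence spare brains that stayed frozen. Failing that, remake all the libraries from leftover RNA with a 3' tag method, which tolerates degradation better. Sequencing the same libraries deeper won't restore the missing ends.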